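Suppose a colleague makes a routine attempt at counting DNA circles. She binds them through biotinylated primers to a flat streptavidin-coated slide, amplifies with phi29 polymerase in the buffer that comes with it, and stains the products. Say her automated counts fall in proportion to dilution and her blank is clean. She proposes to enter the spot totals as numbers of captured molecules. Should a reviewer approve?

One circle does not reliably make one spot on this kind of surface. In ordinary buffer, a product can spread until it is too faint to detect, or show several peaks that are scored separately. Her blank tests neither possibility, and losing the same fraction at every dilution would still give a straight line.

She should repeat the run with 15% PEG 4000 present during amplification, which can give about one bright, round spot for each captured circle. Why it works is unsettled, though reduced sticking or crowding may contribute. Compaction oligonucleotides should stay out, because they tighten products but can give much lower counts than PEG. Since these effects are known for a particular slide and polymerase, the repeat must also show whether they apply to hers.

1. She should lay out two wells for 15% PEG and two for none, each with about 100 fM primed circles, plus a circle-free blank.
2. Capture takes two hours at 37 °C in 40 µl of 1 M NaCl, 5 mM Tris (pH 7.5), 0.5 mM EDTA and 0.05% Tween 20. It can lose about half the circles, but drying loses far more. She should keep the unbound fraction.
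3. Amplification takes another two hours at 37 °C, using 8 units of polymerase and 0.25 mM dNTPs in 40 µl of phi29 buffer with the assigned PEG level.
4. After staining, she should hold imaging and analysis settings constant and inspect the unprocessed images. An improvement calls for a 10% to 20% titration. Poor spots throughout call for checks of ligation, capture, enzyme and coating.
5. She should repeat her dilutions between roughly 1 fM and 10 pM, where merging begins. Total spots should be compared with input minus unbound circles, measured by digital PCR spanning the ligation junction. Any claim about molecules before ligation needs its own calibration.

The reviewer should withhold approval of absolute numbers until she has made that comparison.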